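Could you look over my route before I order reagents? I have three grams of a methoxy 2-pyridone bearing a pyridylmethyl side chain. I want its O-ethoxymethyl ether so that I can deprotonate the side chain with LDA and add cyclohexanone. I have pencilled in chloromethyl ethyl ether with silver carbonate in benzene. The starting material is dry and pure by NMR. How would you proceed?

Drop the silver and benzene, since both can steer this particular electrophile onto nitrogen. The N-protected compound may give a convincing anion colour and still leave your cyclohexanone untouched.

Try a little pyridone in dry DMF (0.3 M), adding DIPEA (2 equivalents) and then the chloromethyl ether (3 equivalents; it is volatile and carcinogenic). Give it 3 hours at room temperature. Oxygen may win by around fourfold, but there is little precedent, so measure your crude ratio. Isolate the isomer with a methylene carbon near 91 ppm and test your addition on that.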